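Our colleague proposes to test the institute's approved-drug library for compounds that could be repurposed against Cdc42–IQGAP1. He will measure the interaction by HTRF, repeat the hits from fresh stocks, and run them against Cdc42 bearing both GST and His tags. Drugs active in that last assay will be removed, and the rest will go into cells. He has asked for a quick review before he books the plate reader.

Removing whatever is active without the partner is the step nearly everyone would take, and it is the one I would change. With Cdc42, it loses compounds that reduce co-immunoprecipitation of the native complex, and one or more of these also block EGF-induced Cdc42 activation in cells. Such compounds leave a tag-only control unchanged, and his plan lacks that control.

He should add His-GST and titrate each hit against it and dual-tagged Cdc42, using 100 nM of each and the same antibodies and buffer. A drug that lowers His-GST over a similar dose range can go. Any drug that spares it should stay, whether it lowers the Cdc42 control or neither.

Drugs that lower only the Cdc42 control then need a binding experiment. Fresh library hits are a different population from the confirmed leads in which this pattern was tied to binding, so he should measure it for himself. Microscale thermophoresis would be a reasonable choice, comparing GST-free Cdc42 with an unrelated protein that has an identical tag and label. He would mix 100 nM labelled protein with an equal volume of drug to reach 244 nM to 500 µM drug, going no higher than it dissolves. A dose response unique to Cdc42 moves a drug forward, while matching responses lower its priority. Binding may appear only at about tenfold the HTRF dose, so a flat curve that runs out of solubility should be judged by co-immunoprecipitation.

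For all survivors, he can run native co-immunoprecipitation with 50 µM drug in lysate, normalise to bait, and retest across 0.2 to 50 µM. To learn which also inhibit Cdc42 in cells, he should serum-starve cultures, give 50 µM drug for 2 h, stimulate with 100 ng/mL EGF for 10 min, and measure active Cdc42.

I recommend booking the reader once His-GST has become the basis for rejection.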